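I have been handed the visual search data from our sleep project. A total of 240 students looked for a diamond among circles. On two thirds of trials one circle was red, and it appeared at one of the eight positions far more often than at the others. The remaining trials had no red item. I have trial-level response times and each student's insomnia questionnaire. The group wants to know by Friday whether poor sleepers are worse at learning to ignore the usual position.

My first thought is to correlate insomnia, Y, with suppression, S = rare-location RT − frequent-location RT. But someone whom red barely distracts has little to suppress. If poor sleepers simply differ in distractibility, S will inherit that association. So I need the trials without red after all, to measure capture: C = rare-location RT − distractor-absent RT. Both scores use mean correct RTs.

First, I will estimate the reliability of S and C from thousands of random within-condition splits, correcting with 2r/(1+r). For Y, I can split the questionnaire items.

Second, I will plot odd-trial against even-trial scores, because a few extreme students could make S look dependable. I am fixing the outlier rule now: squared robust distance above 13.8, using the minimum covariance determinant. Their scores may be genuine, so I will report reliability with and without them.

Third, S and C share the rare-location mean, and therefore its noise. I will give each its own half of those trials.

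Fourth, I will report the raw correlation and the partial correlation, both with intervals:

r(SY given C) = (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].

Noisy capture scores leave some confounding behind, so my preferred estimate will come from a hierarchical model of all three conditions and Y, with correlated participant effects, applying that formula to each posterior draw.

Fifth, I will rerun the correlations without the flagged students. I can credit learning only if the association survives both adjustment and exclusion. If adjustment removes it, I cannot tell learning from distractibility. And since the expected correlation is capped at √(reliability of S × reliability of Y), a null says nothing if S is almost all noise.

The evidence for these problems comes mainly from one task, so I need to see how large they are in ours.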